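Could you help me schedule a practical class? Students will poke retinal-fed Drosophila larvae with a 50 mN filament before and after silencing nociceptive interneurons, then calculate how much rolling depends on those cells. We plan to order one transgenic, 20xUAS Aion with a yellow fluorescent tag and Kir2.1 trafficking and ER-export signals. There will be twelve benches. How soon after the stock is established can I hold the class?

Your date depends on an assumption: that a tool made in quantity, and sent efficiently to the membrane, does nothing until triggered. Strong production and improved delivery can together disturb a resting cell, possibly through leak or protein overload, though the cause is unproven.

Your students' "before" measurement is where that would show. In these interneurons, Aion with both signals at 20xUAS impairs behavior without activation. Light might still reduce rolling, so the exercise would seem to work, but every bench would subtract from a depressed baseline and underestimate the cells' contribution.

Order Aion in a 5xUAS backbone such as pUAST-attB, which suffices for silencing here. That choice is specific to the protein. If you used the potassium channelrhodopsin KCR1, you would start with its validated 20xUAS lines.

Then allow two rounds of crosses, one for a pilot and one for the class, with slack for a repeat. In the pilot, compare unlit, retinal-fed larvae carrying driver and opsin with driver-only and effector-only controls. If they differ, exclude stray light, close the channel with 595 nm light and retest. A persistent deficit calls for lower expression. Book the room once the baseline is normal, about 5 seconds of 460 nm light at 8 mW/cm² inhibits rolling, and closing light restores it.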